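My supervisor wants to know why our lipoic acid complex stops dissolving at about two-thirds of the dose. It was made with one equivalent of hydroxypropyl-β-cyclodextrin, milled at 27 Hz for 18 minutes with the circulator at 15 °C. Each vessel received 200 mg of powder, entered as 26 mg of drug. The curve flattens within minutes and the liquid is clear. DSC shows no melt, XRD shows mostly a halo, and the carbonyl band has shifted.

Curves like this arise when the drug in solution is divided by an amount that was never in the vessel. That 26 mg comes from the starting weights. Milling impacts may have degraded some lipoic acid despite the circulator, leaving solid-state results that still resemble a complex. Losing around a third is credible, though too thinly established for me to assume.

I'll sonicate replicate portions of fresh product, and of unmilled mixture, in equal parts methanol and water, then filter and quantify by HPLC at 215 nm. If the product reads low, I'll check moisture, prolong extraction and assay rinses of the milling parts, since lipoic acid can cling to them.

The proper denominator is 200 mg times the measured drug fraction. I'll replot against that and verify that solution plus residue matches it. If the plateau moves to 100%, dissolution was complete all along. In that case I'll dissolve 1 g of total solids in 50 mL of water at 40 °C, cyclodextrin first, and compare recovery after spray-drying and freeze-drying.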